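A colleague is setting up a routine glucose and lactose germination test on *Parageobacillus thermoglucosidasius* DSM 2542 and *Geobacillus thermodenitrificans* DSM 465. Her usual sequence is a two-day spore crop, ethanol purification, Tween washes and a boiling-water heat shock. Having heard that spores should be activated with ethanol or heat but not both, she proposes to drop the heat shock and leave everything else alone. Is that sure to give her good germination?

Dropping the heat is the right change and the most important one, but it is not enough to make her protocol dependable. In both strains, ethanol followed by heat essentially abolishes the response to glucose and lactose, whereas either treatment alone activates the spores. Why the pair fails is unsettled: ethanol might sensitise the germination machinery to heat, or the combination might deepen dormancy or delay the response. A single activation works in each case.

Two other habits stand in her way. Tween washes make ethanol activation unreliable, and a two-day harvest compromises the sugar response of ethanol-purified *Geobacillus*. With those corrected, she can expect both strains to germinate, though not always completely. The procedure is as follows.

1. Sporulate in liquid TYE for four days at 55 °C and 250 rpm. For ethanol-purified *Geobacillus*, growth at 50 or 60 °C also weakens the sugar response, and waiting until day seven impairs the lactose response.
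2. Centrifuge at 3345 × g for 20 min at 4 °C, and wash the pellet once in water.
3. Hold it in 50% ethanol for 1 h at 25 °C. This kills vegetative cells and supplies the activation.
4. Wash four times in plain water, with no heat shock afterwards.
5. Adjust to OD600 0.4–0.6 in 25 mM HEPES, pH 7.4, with 100 mM glucose or lactose, and incubate for 4 h at 55 °C.
6. Under phase contrast, classify 100–150 spores from each of three preparations, recording dark and grey spores as germinated.

Replacing the ethanol route with four water washes, 30 min at 100 °C and 15 min on ice gives comparable germination, so she has no need to switch. She should keep the ethanol, extend the cultures to four days, and remove both the Tween and the heat shock.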